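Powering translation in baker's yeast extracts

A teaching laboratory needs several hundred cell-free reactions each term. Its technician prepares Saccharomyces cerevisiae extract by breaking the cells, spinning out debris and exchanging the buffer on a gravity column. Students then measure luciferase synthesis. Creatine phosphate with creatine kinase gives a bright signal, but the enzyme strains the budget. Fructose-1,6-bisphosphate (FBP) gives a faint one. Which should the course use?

Make a batch that skips the column before ruling out FBP. This fuel supplies ATP through the extract's own glycolysis, and buffer exchange probably removes small molecules that glycolysis requires. Creatine phosphate and its kinase work independently of that pathway, so the customary preparation favours them. Supplying NAD and phosphate afterwards is an unreliable repair, and extra NAD can lower the output of crude extract.

Suspend washed cells at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Beat them cold with 0.5 mm zirconia beads, initially for two 15-second cycles. Spin at 1,500 g for five minutes and 8,000 g for ten. Desalt just one aliquot, then try both fuels at 20 mM in both extracts, using 35% extract, one reporter and blanks without template. Optimise each fuel separately and repeat with fresh batches.

In Pichia, omitting desalting can take FBP from second place to around twice the creatine phosphate yield, although support for this is slender. FBP can drive Saccharomyces extract too, but its superiority there is unproven. Switch if it does at least as well in your own comparison.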